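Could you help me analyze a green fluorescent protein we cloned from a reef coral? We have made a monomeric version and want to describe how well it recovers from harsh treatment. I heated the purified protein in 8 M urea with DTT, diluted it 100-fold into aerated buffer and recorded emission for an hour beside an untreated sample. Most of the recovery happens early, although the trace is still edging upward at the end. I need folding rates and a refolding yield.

Find out what that late rise is before calculating either. Some of your stock may never have formed a chromophore, and could do so after refolding. This would inflate the yield and masquerade as slow folding. The usual share is 10–20% of recovery, but that interpretation rests on close relatives of GFP, so test it in your coral protein.

Denature another aliquot with 5 mM dithionite added, then dilute into the same aerated buffer without dithionite. Fit its reoxidation to F = A[1 − exp(−kmat·t)]. Do not borrow GFP's value of about 0.02 min⁻¹, because variants span roughly a tenfold range.

Follow both this sample and an ordinary refolding sample for about five half-times, or 3.5/kmat. Fit the ordinary recovery with three exponentials, leaving the slowest rate free and keeping that term only if needed.

If it matches kmat, report its amplitude, A3, as maturation. Calculate folding fractions over A1 + A2 alone, and state that your yield excludes A3. Removing oxygen should then suppress the tail. If the rates differ, investigate aggregation or trapped intermediates.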